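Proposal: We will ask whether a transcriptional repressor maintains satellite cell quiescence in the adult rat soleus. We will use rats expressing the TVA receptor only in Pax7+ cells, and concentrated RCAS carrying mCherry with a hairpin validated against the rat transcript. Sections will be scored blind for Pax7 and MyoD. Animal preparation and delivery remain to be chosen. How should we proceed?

Review: A species mismatch in the hairpin would be the obvious concern, but yours is validated in rat. The harder matter is that your vector performs best in the condition you need to avoid. Accommodating a tool in that way can destroy the object of study, when reduced performance might have sufficed. If you injure the soleus to give RCAS dividing cells, controls will activate too, and the repressor may appear irrelevant.

In mice, repeated tail-vein injection can transduce enough TVA-bearing satellite cells in intact muscle to score a knockdown. Labeled controls are over 95% Pax7+ and under 5% MyoD+ at three weeks, leaving room to detect increased MyoD and fiber labeling. Findings differ across labs, and transfer to rats is conjecture.

I recommend a pilot with injections on three consecutive days and the muscle left alone. Include injected rats lacking TVA, and give EdU during dosing to detect a bias toward dividing cells. At three weeks, measure the labeled fraction of Pax7+ cells and establish the rat's own baseline with a scrambled hairpin. Proceed if enough cells are labeled and MyoD stays low.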